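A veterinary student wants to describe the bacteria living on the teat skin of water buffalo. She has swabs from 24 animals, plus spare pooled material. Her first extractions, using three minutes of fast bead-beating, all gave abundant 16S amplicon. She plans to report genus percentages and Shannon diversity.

**Does abundant amplicon establish representative extraction?**

No. In milk, strong beating alone can yield well while underestimating Staphylococcus, Streptococcus and Shannon diversity.

**What should she change?**

Before beating, she should apply lysozyme and mutanolysin together, followed by proteinase K, allowing 30 minutes per incubation. Reports conflict and swabs may behave differently, so she should compare treated and untreated replicates of her pool.

**Which beating intensity should she use?**

The hardest may not be the most accurate. She should try low and high settings on a whole-cell mock including both genera, Gram-negatives and Corynebacterium, then pick whichever deviates least from its known makeup.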